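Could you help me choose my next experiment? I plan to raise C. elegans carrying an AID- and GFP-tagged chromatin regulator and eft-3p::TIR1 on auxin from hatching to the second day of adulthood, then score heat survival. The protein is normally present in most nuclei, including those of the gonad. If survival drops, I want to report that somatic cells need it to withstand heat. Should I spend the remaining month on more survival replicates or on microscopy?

Choose microscopy, and include the germ cells. During prolonged auxin treatment, eft-3p::TIR1 can deplete a tagged protein in the germ line as well as the soma, and extra replicates cannot tell you which loss matters. Results differ between labs, so measure germline GFP in your own strain at your dose, duration and stage. Compare treated worms, untreated worms and tagged worms without TIR1, and confirm somatic loss. If germ cells keep the protein, report somatic action with that measurement. Otherwise, withhold the claim until another driver or shorter exposure reproduces the defect while measurably sparing them.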